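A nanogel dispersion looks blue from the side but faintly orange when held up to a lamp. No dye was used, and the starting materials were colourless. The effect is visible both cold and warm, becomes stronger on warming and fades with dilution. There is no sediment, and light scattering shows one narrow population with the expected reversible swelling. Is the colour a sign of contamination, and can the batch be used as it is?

The colour comes from ordinary light scattering, and the batch can be used as it is. Nothing described suggests contamination, and each observation fits the Tyndall effect:

1. Small particles scatter blue light more strongly than red, so the dispersion looks blue from the side.
2. Light passing straight through has lost some of its blue and looks orange, just as the sun does at sunset.
3. Warming expels water from the nanogels, raising their refractive index contrast and strengthening the scattering.
4. Dilution leaves fewer particles in the light path, so both colours fade.

The single narrow population, reversible swelling and lack of sediment all point to a healthy dispersion, so further purification is unnecessary. If you later run absorbance assays, use a nanogel blank at the same concentration and temperature, because scattering raises the baseline, particularly at short wavelengths.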